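When 1,3-DCP and 3-MCPD in ethyl acetate and propylene carbonate are silylated by sandwich injection with MSTFA, a constant-temperature GC inlet gives a higher response near 100 °C than at the usual 200–250 °C. Keeping the usual setting then costs sensitivity. Results differ between labs, however, so check this on your own instrument.

A likely explanation is that MSTFA leaves a hot liner before the reaction finishes, although heat could instead cause losses through vapor overload or breakdown. Cooler is not always better: below 100 °C, response falls and scatter grows. The optimum isn't established for other analytes, reagents, solvents or liners, so run the same check for those.

For the check, draw 1 µL of MSTFA, 0.2 µL of air and 1 µL of standard, and use 60 seconds splitless. Inject in triplicate at 100, 150 and 250 °C. Make a reference by heating 20 µL each of standard and MSTFA in a sealed, unpierced vial at 70 °C for 60 minutes, and inject 2 µL of it alone at the same temperatures. Compare raw peak areas, because ratios to labeled standards hide losses. The sandwich area divided by the best reference area is the apparent yield, which reflects both reaction and transfer.

If only the sandwich improves on cooling, use its best temperature. If both improve, use the cooler setting, but also examine the liner and injection volume. If the hot inlet does as well or better, keep it.

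Even at 100 °C, expect less than half the reference response. If you have a programmable inlet, ramp it from 60 to 250 °C at 2 °C/s with 120 seconds splitless. Expect most of the reference response for 1,3-DCP and about half for 3-MCPD, though part of that gain may come from the different injector and liner.

Add a labeled analogue of each analyte before extraction so that proportional losses cancel. With these standards, the ramped inlet gives accurate results despite partial yields. An existing hot-inlet method that uses them and passes matrix spikes at the reporting limit needs no change. When you need complete conversion, derivatize in sealed, unpierced vials, for example at 70 °C for 60 minutes.

For a new sandwich method, start near 100 °C, compare it with hotter settings, and choose the temperature that gives your weakest analyte the strongest repeatable response.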